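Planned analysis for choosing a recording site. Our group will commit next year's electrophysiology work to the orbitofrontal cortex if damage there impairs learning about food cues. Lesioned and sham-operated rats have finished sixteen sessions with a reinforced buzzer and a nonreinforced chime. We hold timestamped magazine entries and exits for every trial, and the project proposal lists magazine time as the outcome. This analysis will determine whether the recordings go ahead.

The decision will rest on entries, time and latency together. Even intact rats differ in which of these carries their discrimination, and a lesion that turned waiting into brief visiting could resemble a learning deficit on time alone.

Each trial will contribute an entry count, percentage time, and cue duration less first-entry latency. Trials without activity will score zero throughout, and rats already inside will be assigned zero latency before subtraction. We will standardize each variable within animal, pooling cues and sessions, and derive a first principal component (PC1) separately for every animal, with positive values indicating approach.

Session means for each cue will enter a mixed ANOVA testing group × cue and group × cue × session. Each raw measure will be analyzed and reported likewise. Overall responding will be compared on raw values, because standardization removes it.

An impairment that persists in PC1 will support proceeding. Differences confined to raw measures will suggest altered response style and defer the commitment. Evidence for this interpretation after lesions is thin, and individual weights limit comparability, so we will first inspect every animal's loadings and curves.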